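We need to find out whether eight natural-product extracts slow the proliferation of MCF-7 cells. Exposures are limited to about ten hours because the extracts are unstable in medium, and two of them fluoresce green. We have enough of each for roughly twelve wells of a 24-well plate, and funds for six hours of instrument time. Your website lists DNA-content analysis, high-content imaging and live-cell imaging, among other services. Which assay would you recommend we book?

Book high-content imaging with an EdU pulse and far-red detection. Ten hours is too short for MCF-7 numbers to change much, and DNA profiles can look normal if every phase slows together. EdU shows reduced DNA synthesis directly, and far-red avoids the green fluorescence.

Use three concentrations in triplicate, leaving three wells per extract for no-EdU background controls. Include vehicle and a positive control such as 2 mM hydroxyurea. Add 10 µM EdU for the final 30 minutes, fix, and label with a 647 azide and DAPI. Fixed plates can be imaged together, which should fit your six hours.

Compare the EdU-positive fraction and intensity, using nuclear counts to flag toxicity. To measure progression too, reassign two background wells: pulse EdU before treatment, wash, and compare labelled cells' final DNA content with matching vehicle wells. A G1 block may only be starting to show, so treat negatives cautiously. If the extracts detach cells, read EdU by flow cytometry instead.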